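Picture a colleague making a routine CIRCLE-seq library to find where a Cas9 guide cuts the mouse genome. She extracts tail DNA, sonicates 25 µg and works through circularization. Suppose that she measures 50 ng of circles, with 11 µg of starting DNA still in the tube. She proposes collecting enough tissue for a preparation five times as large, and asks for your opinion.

Scaling up is the usual response, but it spends tissue while leaving the poor recovery untouched. Circle yield depends strongly on the fragmentation workflow. Her route would take 125 µg to reach the 250 ng needed for cleavage, while enzymatic fragmentation with KAPA HyperPlus takes as little as about 3.5 µg of mouse tail DNA. She already has three times that. She should postpone the collection, digest 3.5 µg with the kit to a 300 bp average, make and quantify the circles, and go on to cleavage once she has 250 ng.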